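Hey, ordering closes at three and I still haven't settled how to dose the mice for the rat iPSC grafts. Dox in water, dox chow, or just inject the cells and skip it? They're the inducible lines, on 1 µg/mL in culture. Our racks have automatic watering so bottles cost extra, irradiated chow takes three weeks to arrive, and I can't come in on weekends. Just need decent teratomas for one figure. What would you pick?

I'd pick dox in water and pay for a few weeks of bottles. Lines maintained on dox may need it to establish a graft, and a repeat would cost more than the bottles. Order doxycycline hyclate and sucrose today, and request amber bottles.

Use 1 mg/mL dox with 2 to 5% sucrose, starting two days before injection. Change it Monday, Wednesday and Friday, with a full Friday bottle covering the weekend. Have the facility disable automatic watering for those cages, or the mice will bypass the drug. Confirm that your protocol covers dox and that weekend staff will check bottles, and start on a Monday so you can catch poor drinking or weight loss.

Inject about 2 million cells subcutaneously in 50% Matrigel into immunodeficient mice, ideally NSG. Stop dox once tumors are clearly growing and about 6 to 8 mm, since continued expression suppresses differentiation. Allow another two to four weeks, harvesting sooner if they keep shrinking or approach your size limit. If you have spare mice, add a cage without dox, which may give you the figure by itself.

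I'd skip dox entirely only if you already know these lines stay undifferentiated for several passages without it. Chow, usually 625 mg/kg, is the easier choice if your injections are three weeks away anyway.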